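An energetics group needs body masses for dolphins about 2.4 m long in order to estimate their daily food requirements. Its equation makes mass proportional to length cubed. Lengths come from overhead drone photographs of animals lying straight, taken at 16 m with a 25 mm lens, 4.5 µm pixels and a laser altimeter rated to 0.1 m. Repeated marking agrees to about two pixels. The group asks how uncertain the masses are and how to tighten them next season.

Cubing length triples its relative error, so begin with length. An animal spanning n pixels of pitch p, seen from height H through focal length f, has length L = npH/f.

A height error s therefore contributes relative error s/H. A marking error of k pixels contributes k/n = kpH/(fL). Adding independent variances, with c for height-independent effects such as posture, gives

CV² = (s/H)² + (kpH/(fL))² + c².

Setting the derivative with respect to H to zero gives H = √(Lfs/(kp)), with all lengths in metres.

The crucial input is s. Inserting the rating gives 26 m, but tilt and faulty returns over water can make the effective error 0.3–0.4 m. Using 0.35 m gives 48 m.

Neglecting c, which is small for straight animals, length then scatters by about 2.2% at 16 m and 1% at 48 m. Flying there cuts the resulting mass uncertainty from about 7% to 3%, before the mass equation's own error, with little change in mean accuracy.

Evidence for that s is thin, so fit s and c from separate hovers over a known target at several permitted heights.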